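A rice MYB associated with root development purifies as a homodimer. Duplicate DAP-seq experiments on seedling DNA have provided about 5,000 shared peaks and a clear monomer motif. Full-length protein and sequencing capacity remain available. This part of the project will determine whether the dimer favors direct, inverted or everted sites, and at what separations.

The usual approach counts paired consensus matches, but it can miss even the dominant dimer site, because one half may adopt different base preferences at gaps of about 0–1 bp. Before declaring any tight arrangement absent, we will derive complete dimer matrices de novo by long-insert, high-throughput SELEX with full-length protein. We will compare hits in real and shuffled peaks at p = 0.00001, then rescan after changing each altered half's informative bases. Enriched matrices whose matches fall sharply will be reported beside conventional arrangements, subject to gel-shift confirmation.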